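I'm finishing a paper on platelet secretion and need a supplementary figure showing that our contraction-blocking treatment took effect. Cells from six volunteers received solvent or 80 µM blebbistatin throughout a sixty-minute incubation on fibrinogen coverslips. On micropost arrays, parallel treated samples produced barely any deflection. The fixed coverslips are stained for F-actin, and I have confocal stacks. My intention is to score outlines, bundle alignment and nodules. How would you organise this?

Use the stacks you have. Morphology misleads when myosin is only mildly inhibited, because platelets then keep their appearance while the packing inside their bundles and adhesions loosens. Your dose and nearly motionless posts indicate almost complete inhibition, so there is no need for STED or STORM.

Code the files, segment every cell by the same rule, and calculate circularity as 4π × area/perimeter². Score alignment and count nodules, then plot paired summaries for each volunteer. Look for ragged edges, disordered actin and extra nodules, without requiring the cells to be smaller.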